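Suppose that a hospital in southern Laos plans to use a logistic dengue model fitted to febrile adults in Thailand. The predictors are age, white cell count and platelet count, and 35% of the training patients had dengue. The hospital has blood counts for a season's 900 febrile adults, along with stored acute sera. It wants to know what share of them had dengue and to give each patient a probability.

Such data arise because blood counts are routine, while confirmation costs extra. Estimating prevalence from the scores is tempting, but between Southeast Asian fever populations, expectation-maximisation typically overshoots by about a fifth of the true value. Averaging predictions is less biased, yet can miss badly at one hospital.

Test all the sera to obtain the prevalence π. Convert each prediction p to q using logit(q) = logit(p) + logit(π) − logit(0.35), where logit(x) = ln[x/(1 − x)]. This usually improves calibration. Compare deviance with and without adjustment, calculating π without the held-out patients, and keep the adjustment if deviance falls.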